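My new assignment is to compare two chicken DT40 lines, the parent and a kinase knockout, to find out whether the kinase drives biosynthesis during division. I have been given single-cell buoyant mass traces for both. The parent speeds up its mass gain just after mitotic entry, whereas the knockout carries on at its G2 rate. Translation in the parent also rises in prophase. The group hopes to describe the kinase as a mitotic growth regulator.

I should reweigh both lines with swelling blocked before crediting the kinase. The parent's extra mass could be solutes entering during mitotic swelling, whatever translation does, and the knockout might simply swell less. I will try 10 µM EIPA against vehicle, starting three hours before mitosis. Evidence for this control is limited, so I must verify suppressed swelling, preserved G2 growth and unchanged O-propargyl-puromycin incorporation. If those hold and the gap in mitotic-to-G2 rate ratios closes, I will call it swelling-associated. A surviving gap favours biosynthesis, while reduced translation leaves the question unresolved.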